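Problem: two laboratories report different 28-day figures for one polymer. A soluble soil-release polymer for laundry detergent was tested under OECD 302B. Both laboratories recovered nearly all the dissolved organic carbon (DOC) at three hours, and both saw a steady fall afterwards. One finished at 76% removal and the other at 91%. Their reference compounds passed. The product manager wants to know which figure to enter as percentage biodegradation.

Such curves arise whenever carbon leaves solution, whether microbes oxidize it or it sticks to sludge and glass. The early sample catches only rapid sorption of intact polymer. Breakdown products can sorb weeks later, so both figures may greatly overstate biodegradation. Label them as DOC removal, state that biodegradation may be substantially lower, and measure oxygen uptake alongside DOC.

1. Aerate fresh sludge overnight and wash it. Use 100–500 mg/L suspended solids, with 2.5–4 mg solids per mg test carbon.
2. Set up replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps. Include blanks, reference controls and toxicity controls.
3. Provide headspace oxygen for the polymer's full demand plus roughly 1–1.3 mg O₂ per mg solids. Confirm that allowance with the blanks.
4. Incubate for 28 days in darkness at a constant 22–25 °C. Measure initial and final DOC in these same bottles, so that different sludges cannot explain a disagreement.
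5. Calculate grams of oxygen as 32ΔPV/(8.314T), with pressure drop in pascals, headspace in cubic metres and temperature in kelvin.
6. Calculate biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose. Use measured chemical oxygen demand if the formula is uncertain.
7. Require 60% reference degradation within 14 days, blank uptake at most 150 mg O₂/L, replicate relative standard deviation at most 20%, and final pH 6.0–8.5. Lower the loading if blanks run high.

Enter the oxygen figure. It normally trails DOC removal by about 10–20 points because some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization, so test suspect monomers and analyse residues.

Evidence for this overestimate is thin, with sorption inferred, and no general correction factor exists. The modified test is neither standardized nor ring-tested, and it cannot prove that every constituent degrades.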